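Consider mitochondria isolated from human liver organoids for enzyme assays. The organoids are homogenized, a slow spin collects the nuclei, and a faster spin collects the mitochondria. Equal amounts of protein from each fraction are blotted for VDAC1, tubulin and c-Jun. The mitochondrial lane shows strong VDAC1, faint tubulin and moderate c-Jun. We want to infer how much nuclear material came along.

Start with the sources of a band. Within the linear range of detection, and neglecting other compartments, a marker's signal in the mitochondrial lane is

S = fN + (1 − f)M,

where f is the proportion of loaded protein that came from nuclei, and N and M are the signals from equal loads of pure nuclei and pure mitochondria.

Reading S/N as contamination assumes that M is zero. However, c-Jun and Jun-D occupy mitochondria in some human cells, including HepG2. Then even perfect purification leaves S = M. Whether this applies to these organoids is uncertain, and no established value of M exists to subtract. One equation therefore holds two unknowns.

The solution is a marker for which M is effectively zero. Histone H3 qualifies because it packages nuclear DNA, while mitochondrial DNA has no nucleosomes. Its signal reduces to S ≈ fN.

Accordingly, blot 15–20 µg per fraction for H3 and confirm a strong nuclear band. If a long exposure shows at most a trace in the mitochondrial lane, nuclear carryover is small, regardless of c-Jun. Clear H3 calls for another slow spin or gentler homogenization.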